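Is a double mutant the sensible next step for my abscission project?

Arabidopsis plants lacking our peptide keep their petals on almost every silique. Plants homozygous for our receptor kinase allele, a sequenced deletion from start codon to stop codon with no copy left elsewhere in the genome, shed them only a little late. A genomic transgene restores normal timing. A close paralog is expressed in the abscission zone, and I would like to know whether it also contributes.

Yes, make the cross. A mild receptor phenotype can mislead when the allele still produces some protein, as can happen with promoter lesions, intronic insertions or frameshifts that spare an isoform. Your plants have lost the entire coding sequence, so they have nothing from which to make this receptor. The rescue also ties the delay to that gene. Another allele would add little, and redundancy is a reasonable explanation to test.

Choose or make an equally complete knockout of the paralog, cross it to your line, and genotype the F2. If the genes are unlinked, expect about one plant in sixteen to be doubly homozygous. If they are tandem neighbors, delete the paralog directly in your line.

Grow wild type, both singles, the double and the peptide mutant together. Record how many plants retain petals and the flower position at which petals fall. A double that approaches the peptide mutant supports overlapping receptor functions, although it does not demonstrate binding. A double that resembles your single sends you to other candidates.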